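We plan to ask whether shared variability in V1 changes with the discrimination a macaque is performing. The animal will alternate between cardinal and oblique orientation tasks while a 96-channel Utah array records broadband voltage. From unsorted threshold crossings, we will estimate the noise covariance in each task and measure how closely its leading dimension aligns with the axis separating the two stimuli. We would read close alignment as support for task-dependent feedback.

All alignment estimates will use spikes detected after whitening across channels. On V1 Utah arrays, thresholding unwhitened voltages yields many crossings that coincide within ±0.5 ms on separate electrodes, along with broadly higher correlations. The covariance can even contain task-aligned structure that is absent after whitening, which we could mistake for feedback.

We will high-pass each session at 300 Hz (third-order Butterworth, both directions) and remove the across-channel median, giving X. Its covariance C = EΛEᵀ will define W = EΛ^(−1/2)Eᵀ, with near-zero eigenvalues regularized. Events crossing 3σ in WX will be omitted from a second estimate of C from X, and the resulting W will be applied to the whole session. We will detect at 6σ of the whitened background, align to local minima, reject deflections exceeding 20σ and retain the lower of minima within 0.2 ms.

For quality control, we will compare each pair's ±0.5 ms coincidences with those after jittering by a few milliseconds. Any excess will prompt inspection of the reference, ground and channels involved. We will claim task alignment only if it appears in counts from the whitened voltages.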